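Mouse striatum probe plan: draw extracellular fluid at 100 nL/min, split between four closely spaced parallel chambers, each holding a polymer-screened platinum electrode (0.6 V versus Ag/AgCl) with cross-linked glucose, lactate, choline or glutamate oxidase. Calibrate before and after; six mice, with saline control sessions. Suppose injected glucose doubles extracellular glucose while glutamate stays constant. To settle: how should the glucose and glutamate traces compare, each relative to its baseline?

Let's follow the fluid. It splits into four streams of about 25 nL/min, each meeting one enzyme. Every oxidase makes hydrogen peroxide, and the polymer that excludes ascorbate lets peroxide through, whatever its source. Since glucose is near millimolar and glutamate is micromolar, we should ask whether the glucose sensor could feed its neighbour. Even a transfer equal to a tenth of a percent of the glucose could matter.

But what route would it take? The chambers have walls, so peroxide must diffuse upstream to the split and then enter another branch. If we assume a channel 50 by 50 µm, the fluid moves at roughly 170 µm/s. With a diffusion coefficient of roughly 1,500 µm²/s, the upstream concentration falls by a factor of e about every 10 µm. Even 100 µm of inlet cuts it by more than ten thousandfold. Close spacing therefore matters little while the fluid is moving and the walls are sealed.

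Next, the enzymes also consume oxygen. The glucose sensor can't starve the glutamate sensor, which has its own stream, but it could compress its own response. We would need to be near the top of its working range, whereas brain glucose of roughly 0.5 to 2 mM is an ordinary range for such sensors, and calibration will show curvature. Cross-linking costs some activity and the polymer slows diffusion, but both are already included in each sensor's calibration. Neither makes glutamate oxidase respond to glucose.

So we expect the calibrated glucose trace to rise to about twice its baseline, after the transit and response delay, while glutamate stays at about its baseline, as in the saline sessions. Raw glucose current may rise somewhat less than twofold if it includes background or curvature, but we shouldn't expect a false glutamate rise.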